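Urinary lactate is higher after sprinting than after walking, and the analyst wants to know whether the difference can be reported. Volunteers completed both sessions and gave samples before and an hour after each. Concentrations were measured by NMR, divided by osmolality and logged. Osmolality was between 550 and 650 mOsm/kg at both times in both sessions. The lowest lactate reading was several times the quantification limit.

Report the difference using the usual analysis. Dividing by osmolality creates false effects when dilution differs between times or treatments and a value, such as fitted noise or an imputed constant, fails to dilute with the urine. Here, osmolality is similar throughout, and lactate is quantifiable in every sample. Even the two extremes of osmolality differ by less than a fifth, and all groups share that range. Keep the logged ratios, fit the planned model for repeated measurements, and describe the result as higher lactate relative to total urinary solutes.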